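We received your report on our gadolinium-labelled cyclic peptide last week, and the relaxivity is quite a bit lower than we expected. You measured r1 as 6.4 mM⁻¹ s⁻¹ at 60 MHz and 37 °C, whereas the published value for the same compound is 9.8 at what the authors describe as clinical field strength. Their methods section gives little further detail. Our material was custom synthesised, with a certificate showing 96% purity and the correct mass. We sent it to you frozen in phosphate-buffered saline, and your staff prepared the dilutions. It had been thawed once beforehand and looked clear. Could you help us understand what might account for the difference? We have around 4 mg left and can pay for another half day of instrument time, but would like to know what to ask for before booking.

The likeliest explanation is a difference in concentration or measurement conditions, rather than faulty material. If our dilutions were based on your stated concentration and that came from weighing, it may be too high. Peptide powders often contain 20 to 40% counterions and water, which HPLC purity ignores, and 65% content would explain the whole gap.

The published value may also have been measured at room temperature, which usually raises r1, or in plasma, where protein binding can raise it considerably. Some peptide chelates also self-associate and tumble more slowly when concentrated, so a more concentrated series could give a higher r1. Our 60 MHz is 1.41 T, so field would explain little if they used 1.5 T. One thaw is unlikely to matter.

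Before booking, ask for Gd analysis by ICP on the stock or leftover dilutions, so that we can recalculate r1 without new measurements. Also ask your supplier for net peptide content and free Gd results, and the authors for their field, temperature, medium, concentration range and concentration method.

If a gap remains, book a blank and six serial dilutions from 2 to 0.02 mM in PBS at 25 and 37 °C, replicating the blank and lowest tube. Ask for r1 at each concentration, since a single slope can hide a rise. Then run a blank and four concentrations from 0.05 to 0.4 mM in plasma or 4.5% albumin at 37 °C, with gadoterate as a control. Allow 2 to 3 mg. If it still reads low under the authors' conditions, request a sample from them for direct comparison.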